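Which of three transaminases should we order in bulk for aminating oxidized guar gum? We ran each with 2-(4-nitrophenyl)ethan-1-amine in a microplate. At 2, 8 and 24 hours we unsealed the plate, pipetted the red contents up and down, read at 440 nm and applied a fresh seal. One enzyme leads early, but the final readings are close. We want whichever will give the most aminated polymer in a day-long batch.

A ranking from those numbers could put the wrong enzyme first. Resuspended red precipitate is opaque, and neither the size nor the direction of the resulting error is established. Any color stuck to the discarded seals was also lost.

Before ordering, repeat the comparison in quadruplicate 200 µL wells under a single sheet of clear adhesive PCR film. After a baseline reading, incubate film side down at 37 °C and 600 rpm, so the precipitate builds a transparent coating on the wetted adhesive. Flip the plate upright for each 440 nm measurement, average nine spots per well, and flip it back. That sheet stays on throughout.

Convert blank-corrected readings using a line fitted to fully reacted 0.1–1.0 mM pyruvate standards handled alike. Above that range, use less volume per well and recalibrate. Judge the entire curves, since an early leader may inactivate and finish behind.

Guar can gel and hold color back, so finish by reading the peeled, rinsed film and the liquid separately. This assay reports donor consumption and has little independent validation on polymers, so analyze the winner's product directly.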